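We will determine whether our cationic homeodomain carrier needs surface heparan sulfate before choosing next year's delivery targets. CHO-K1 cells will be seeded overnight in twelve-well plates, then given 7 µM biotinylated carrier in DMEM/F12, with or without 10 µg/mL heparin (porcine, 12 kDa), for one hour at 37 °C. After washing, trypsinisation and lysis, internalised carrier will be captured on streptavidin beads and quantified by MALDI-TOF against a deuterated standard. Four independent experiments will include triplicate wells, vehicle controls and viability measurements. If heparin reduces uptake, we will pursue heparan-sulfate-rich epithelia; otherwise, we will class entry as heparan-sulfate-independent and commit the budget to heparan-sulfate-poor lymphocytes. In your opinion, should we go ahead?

The measurement itself is my first check. Cationic carriers cling to cell surfaces and can masquerade as internalised material, but trypsin should remove that pool, and MALDI-TOF distinguishes intact carrier from fragments. The deuterated standard handles variable ionisation, while the viability measurements address gross toxicity.

The heparin step needs more thought. A dose of 10 µg/mL is familiar from blocking growth factors and viruses, which are present at nanomolar concentrations or below, leaving heparin in large excess. Here, 10 µg/mL of a 12 kDa polymer is about 0.83 µM against 7 µM carrier, or roughly eight carrier molecules per chain. One chain can bind several, but with only about twenty disaccharides, my rough estimate is three to five homeodomains. Even tight binding could therefore leave around 3 to 4.5 µM carrier free. If uptake is near saturation at that level, it could barely change despite depending entirely on heparan sulfate, and the budget would go to lymphocytes on a false negative.

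Would more heparin solve it? That would make a negative result more informative, but a reduction would remain ambiguous. Heparin binds the carrier in solution and masks its positive charge, which could also block entry through phospholipids or chondroitin sulfate. Showing that the carrier binds heparin does not show that it needs heparan sulfate on the cell. I would rather remove the surface molecule, which is straightforward because CHO-K1 has a heparan-sulfate-deficient derivative, pgsD-677.

I would make one change before going ahead: base the decision on uptake in CHO-K1 versus pgsD-677 cells, using the same assay, in place of heparin competition. A large fall would support dependence, while preserved uptake would suggest that heparan sulfate is dispensable at this dose. I am confident that the present design carries a real risk of misdirecting the budget, though I cannot say exactly how much carrier would remain free.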